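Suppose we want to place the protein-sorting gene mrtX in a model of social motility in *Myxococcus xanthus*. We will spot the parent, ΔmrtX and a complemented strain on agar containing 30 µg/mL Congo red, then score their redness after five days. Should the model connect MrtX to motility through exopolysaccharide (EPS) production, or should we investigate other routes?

At 30 µg/mL, Congo red inhibits ΔmrtX more than its parent. To see why that matters, consider how a spot gets its color. Roughly,

color ∝ cells grown on dye × EPS per cell.

Dividing mutant by parent gives

color ratio ≈ growth ratio × EPS-per-cell ratio.

Paleness therefore implicates EPS only when the growth ratio is near one. Complementation cannot separate the terms, since it restores dye resistance too.

It follows that you must establish growth before interpreting color. Spot your strains and EPS-negative ΔpilA on 0.5% CTT, 0.5% agar containing 50 µg/mL calcofluor white, 20 µg/mL trypan blue or no dye. After five days at 33°C, confirm that each grows comparably with and without dye. Neither substitute is proven gentler, so try a lower dose if one inhibits. Then compare ultraviolet fluorescence and blue color, respectively, with the controls. The readings are qualitative, so the relation above only guides the reasoning.

These stains reveal no EPS defect in ΔmrtX. If your plates agree, omit the arrow through EPS production and investigate other routes.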